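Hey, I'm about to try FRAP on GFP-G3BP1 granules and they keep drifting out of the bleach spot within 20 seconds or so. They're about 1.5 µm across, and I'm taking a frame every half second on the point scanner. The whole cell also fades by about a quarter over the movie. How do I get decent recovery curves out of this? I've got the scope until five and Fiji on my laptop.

Keep the bleach brief and track the granule afterwards, since it only needs to stay in the spot during the bleach. Pick slow movers, bleach a 2 µm circle, and open the pinhole to about 2 Airy units to tolerate focus drift.

To cut fading, lower the imaging laser and take ten prebleach frames, then image every half second for 15 seconds and every two seconds out to two minutes. Keep unbleached granules in view.

In Fiji, follow the granule with TrackMate, or move a fixed-size circle by hand through the dim frames. Subtract background, divide by background-subtracted whole-cell intensity to correct the fading, and normalise to prebleach. If whole cells drift, register with StackReg first.

Analyse one movie now, then collect 15 to 20 cells, discarding granules that fuse or leave focus.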